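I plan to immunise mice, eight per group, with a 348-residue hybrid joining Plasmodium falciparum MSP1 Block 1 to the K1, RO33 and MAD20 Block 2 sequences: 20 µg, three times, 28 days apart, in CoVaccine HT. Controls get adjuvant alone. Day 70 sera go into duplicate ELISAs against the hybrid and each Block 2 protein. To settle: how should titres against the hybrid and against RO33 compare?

I'll begin with what the mice receive. A 348-residue protein weighs roughly 30 to 40 kDa, so 20 µg is about 0.6 nmol, an ample dose with a strong adjuvant. Injections on days 0, 28 and 56 put the bleed two weeks after the last boost, near the expected IgG peak.

The hybrid plate can capture antibodies to Block 1, all three Block 2 types and the junctions, whereas the RO33 plate captures only a subset. RO33 contributes roughly 50 residues, or a seventh of the chain. If responses followed length, I would expect about a sevenfold gap. It also lacks the tripeptide repeats of K1 and MAD20, which can present an epitope several times per molecule. Immunodominance could easily shift its share severalfold, but it should receive T-cell help from the rest of the hybrid, so I have no strong reason to expect it to be silent.

Could the plates erase or reverse that gap? A coating of roughly 50 to 100 ng supplies a few picomoles of antigen, if it binds well. Serum containing a rough 1 mg/ml of specific IgG supplies about 7 pmol in 100 µl at 1:100, but only 0.007 pmol at 1:100,000. Both assays could therefore saturate and look alike at low dilutions, while antigen is in large excess near the endpoint. Coating efficiency and epitope exposure will still affect the ratio, but they would need to favour RO33 severalfold to reverse the order, which seems unlikely.

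I expect titres against the hybrid to exceed those against RO33, roughly severalfold to tenfold or more, with RO33 varying more between mice and adjuvant controls near background. I'll compare paired titres from full dilution series. A lower RO33 titre is the expected result of measuring one part of the response and would not mean that this component had failed.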